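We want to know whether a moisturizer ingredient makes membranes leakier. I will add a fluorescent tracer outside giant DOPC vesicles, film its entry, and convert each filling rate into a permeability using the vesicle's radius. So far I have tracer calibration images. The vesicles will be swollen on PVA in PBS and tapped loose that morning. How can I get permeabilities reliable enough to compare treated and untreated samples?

Start with a sparse lipid film, around 1.3 µg/cm², and replace tapping with gentle pipetting of 200 µl just above the surface. Your calculation assumes that each vesicle's whole membrane faces the tracer solution. In PBS, vesicles grow as crowded, attached hemispheres, and tapping releases clusters whose contacts undermine that assumption. Tapping yields singles in low salt, but you cannot count on it here. Skip sonication, which shrinks vesicles and introduces tubules. This loading has only qualitative support, so confirm that transferred vesicles are isolated before filming, and reduce it if they cluster.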